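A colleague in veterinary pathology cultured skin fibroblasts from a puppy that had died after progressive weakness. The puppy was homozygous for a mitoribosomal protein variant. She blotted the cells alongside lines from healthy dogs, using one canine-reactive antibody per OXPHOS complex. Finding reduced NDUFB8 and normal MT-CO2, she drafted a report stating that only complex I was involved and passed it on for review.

The report clears complex IV too soon. Although mtDNA encodes MT-CO2, its level can survive a mitoribosomal defect that leaves the enzyme deficient. That observation rests on sparse human evidence, so she should test these canine cells directly. She needs to measure complex IV activity against several healthy lines and blot nuclear-encoded COX4 separately. Activity below the healthy range would establish deficiency, while reproducibly low COX4 would show reduced abundance. Clearing the complex takes normal activity and several normal subunits. Meanwhile, its status is unresolved, and the variant remains just as plausible.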